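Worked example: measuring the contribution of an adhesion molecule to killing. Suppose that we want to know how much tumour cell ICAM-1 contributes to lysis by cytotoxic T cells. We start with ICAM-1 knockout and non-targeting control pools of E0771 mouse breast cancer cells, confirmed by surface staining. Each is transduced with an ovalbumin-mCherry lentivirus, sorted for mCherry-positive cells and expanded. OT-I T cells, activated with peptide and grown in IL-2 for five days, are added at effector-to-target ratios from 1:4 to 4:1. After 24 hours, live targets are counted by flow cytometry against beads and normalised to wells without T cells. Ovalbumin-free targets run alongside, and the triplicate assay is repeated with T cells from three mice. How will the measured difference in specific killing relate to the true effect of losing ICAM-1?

I start from what this assay assumes. Classic killing assays use one target population pulsed with peptide, which equalises antigen. Here two populations make their own, so could unequal presentation masquerade as an ICAM-1 effect? Sorting for positivity doesn't guarantee equal brightness. However, these are polyclonal pools of one parental line receiving the same construct, so integration effects average out, and I'd roughly expect expression within twofold. OT-I effectors respond to very few peptide complexes, and lentiviral ovalbumin should supply plenty. A mismatch would probably need to be much larger to move killing appreciably.

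I also wonder whether 24 hours lets killing reach a ceiling. It may at 4:1, compressing the difference, but the sixteenfold titration should include informative lower ratios. Normalising each line to its own wells without T cells largely handles growth differences.

I therefore expect the measured difference to be a fair estimate of the effect of losing ICAM-1, with less killing of the knockout at non-saturating ratios. I'd compare the whole curves and confirm similar mCherry and H-2Kb–SIINFEKL staining. The estimate applies to this strong antigen and high-affinity receptor, and weaker recognition may depend more on ICAM-1.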